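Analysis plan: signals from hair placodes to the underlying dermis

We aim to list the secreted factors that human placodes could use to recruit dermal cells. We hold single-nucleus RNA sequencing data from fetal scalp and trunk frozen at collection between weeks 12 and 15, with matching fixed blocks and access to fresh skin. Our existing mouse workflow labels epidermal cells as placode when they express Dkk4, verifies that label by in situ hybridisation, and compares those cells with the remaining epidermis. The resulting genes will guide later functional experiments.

The candidate list depends on labelling placodes correctly, so we will replace the DKK4 rule. In uncultured human fetal skin, this transcript is nearly absent from nuclear sequencing data and undetectable in sections, although other WNT targets are present. Selecting on it would leave almost all placode nuclei in the comparison group.

1. We will cluster epidermal nuclei and identify placodes by EDAR, FGF20 and SHH together, supported by LEF1 and BMP2. We will not require KRT17 enrichment, or use SOX2 to define the earliest dermal condensates.
2. We will inspect raw counts and the fraction of positive nuclei for every borrowed marker. A whole-skin RT-PCR band will not qualify a gene, because trace RNA can generate one.
3. Each gene will receive a score equal to average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). Secreted factors scoring above 1.5 will be nominated for staining.
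4. Candidates will be examined in uncultured sections, with EDAR marking placodes and confirming intact RNA.
5. To check the DKK4 probe, we will maintain fresh skin on filters in DMEM with 5% fetal bovine serum at 37°C for about 20 hours, adding either vehicle or 250 ng/mL WNT3A with 500 ng/mL RSPO2. These explants will not contribute to the native candidate list.
6. Using species-matched probes, we will display embryonic mouse skin, native human skin, vehicle explants and stimulated explants. We anticipate abundant, background, weak and markedly raised signal, in that order.
7. DKK4 will be reported as below detection if induced tissue stains and EDAR-positive native placodes remain blank. Blank induced tissue will prompt troubleshooting of the probe and stimulation.

The expectation for DKK4 rests on limited evidence, which these controls will test locally. A negative result will not exclude transient expression or a function. Apparent differences from mouse will require confirmation in stage-matched tissue, since nuclei and whole cells can yield different profiles.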